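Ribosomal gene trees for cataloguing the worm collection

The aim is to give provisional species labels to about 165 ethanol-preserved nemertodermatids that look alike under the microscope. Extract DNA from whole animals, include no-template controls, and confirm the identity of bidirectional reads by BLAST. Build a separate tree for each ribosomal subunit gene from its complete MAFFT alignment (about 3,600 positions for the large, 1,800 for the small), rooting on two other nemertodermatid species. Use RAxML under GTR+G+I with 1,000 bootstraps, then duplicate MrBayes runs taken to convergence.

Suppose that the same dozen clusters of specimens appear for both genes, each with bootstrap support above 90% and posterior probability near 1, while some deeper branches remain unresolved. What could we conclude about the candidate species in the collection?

Let's start with what could give us a dozen convincing clusters that aren't real. We have kept every alignment column, including ribosomal expansion segments where homology can be doubtful. Misalignment there can create false signal, and bootstrapping won't expose it because it resamples the same columns. But the ambiguity is worst between distant sequences, such as our outgroups and the most divergent lineages. Close relatives have nearly identical sequences that align easily. To overturn our clusters, alignment errors would have to produce the same strongly supported memberships in two separately aligned genes, which is unlikely. They could more plausibly affect the deep branches, which we don't need for labelling. Masking would also discard some of the variation that separates close species.

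Next, we should ask how much the agreement between genes is worth. Both sit in the same ribosomal repeat and are inherited together, so we have essentially read one locus twice. That is a good check on sequencing and tree building, but it doesn't independently demonstrate reproductive isolation. These genes also evolve slowly, especially the small subunit, so young species could share a cluster. This would matter for formal descriptions or an exact species count, but it is an acceptable limit for provisional labels.

So we can conclude that the collection contains about a dozen well-supported ribosomal lineages, and reasonably catalogue each as a candidate species despite their similar appearance. The unresolved deeper branches leave their relationships uncertain without weakening the assignment of specimens to clusters. If the count changes with more evidence, it is more likely to rise than fall. Before naming them formally, we would add an unlinked marker, such as mitochondrial COI or a nuclear protein-coding gene, and compare localities and any diagnostic morphology.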